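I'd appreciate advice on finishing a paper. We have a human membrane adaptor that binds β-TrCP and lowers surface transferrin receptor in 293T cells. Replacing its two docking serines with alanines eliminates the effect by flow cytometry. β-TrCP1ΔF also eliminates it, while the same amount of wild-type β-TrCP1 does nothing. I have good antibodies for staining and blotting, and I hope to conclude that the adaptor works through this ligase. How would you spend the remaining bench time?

Spend most of it making a β-TrCP1/β-TrCP2 double knockout. Your two interventions disable the same site, so their agreement says only that the site matters. Another partner could be shut out by both, and your wild-type control may occupy the site less than ΔF does.

1. While clones grow, silence the paralogs singly and jointly with independent siRNAs. Measure depletion and confirm that a known β-TrCP process, such as TNF-induced IκBα degradation, fails.
2. Describe any surviving activity as "persists after knockdown." Tetherin antagonism by HIV-1 Vpu can survive siRNA even though knockout can erase almost all of its motif-dependent part.
3. Put adaptor, alanine mutant and empty vector into parental cells, knockouts and knockouts re-expressing β-TrCP.
4. Divide each signal by its own condition's empty-vector signal, since losing β-TrCP can move the baseline. Assess surface receptor, total receptor and transferrin uptake separately.

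Claim ligase dependence if knockout brings the adaptor's activity down to the mutant's and re-expression rescues it. A lasting advantage over the mutant points to a ligase-independent function. The Vpu literature is inconsistent, so let your own cells decide.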